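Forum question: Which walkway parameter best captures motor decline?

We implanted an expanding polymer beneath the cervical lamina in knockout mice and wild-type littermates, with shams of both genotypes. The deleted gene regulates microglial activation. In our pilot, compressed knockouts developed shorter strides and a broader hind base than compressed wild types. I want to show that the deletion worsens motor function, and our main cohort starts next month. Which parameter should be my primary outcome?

Best answer: Neither can settle this alone. Altering microglia could preserve motor capacity while increasing pain, and mice guarding sensitive paws also take short, broad steps. Your knockouts could be the more capable group. The essential change is to measure nociception alongside gait and take your motor ranking from swimming and rotarod.

1. Run sensory tests with each walkway session, at baseline and every two weeks, shams included. Acclimatize mice for an hour, apply a 0.4 g von Frey filament ten times per paw, and count withdrawals. Omit mice with more than two baseline withdrawals from pain analyses. Average three tail flick latencies too, since heat differences can emerge weeks earlier.

2. At the endpoint, film swimming at 25–30°C, where the paws bear little load. Divide distance by time for continuous swims without wall contact.

3. Leave all rotarod work until the endpoint, because training might act as rehabilitation, although this is unproven. Train at low speed for 30 minutes a day for five days. Average three trials accelerating from 3.5 to 35 rpm, with a 500-second cap. If every sham reaches it, look for underlying genotype differences in their swim speeds.

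4. Weak mice may simply withdraw less. If you can, stimulate the sural nerve under anesthesia at increasing currents and record lumbar dorsal horn field potentials. Examine both thresholds and amplitudes, as only the amplitudes may differ.

5. Rank the genotypes by swimming and rotarod relative to their own shams, reporting gait and pain separately. If the knockouts perform better but are more sensitive, their gait suggests guarding. If they perform worse on both tasks, your motor claim is supported.

The evidence for guarding is limited, indirect and from female mice. You can test it by repeating the walkway under a non-sedating analgesic and seeing whether the gap narrows.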